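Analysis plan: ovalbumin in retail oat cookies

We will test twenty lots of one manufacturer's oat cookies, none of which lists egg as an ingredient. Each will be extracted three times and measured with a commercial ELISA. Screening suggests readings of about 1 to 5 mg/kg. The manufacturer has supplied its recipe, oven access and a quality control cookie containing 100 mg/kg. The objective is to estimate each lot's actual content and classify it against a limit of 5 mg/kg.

Calibration. The supplied cookie will not provide the correction factor. Recovery near 80% at that level is compatible with only 35–40% near the limit, so using it could halve our estimates and misclassify lots. Neither replicate agreement nor in-range readings would expose this. Because the decline has been characterised only narrowly, we will measure it for this kit and recipe.

References. Egg powder in a diluted premix will be added before baking, targeting 0, 2.5, 5, 10 and 25 mg/kg. Assigned values will equal ovalbumin mass added divided by finished cookie mass. Every level will be extracted in triplicate with the samples.

Estimation. Recovery will be calculated as mean reading over assigned value. A common factor will be used only where recovery is demonstrably constant. Elsewhere, we will interpolate linearly between adjacent references. Lots reading under the lowest nonzero reference will be reported as below that level.

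Classification. An independent 5 mg/kg bake will verify the curve. A lot will be called compliant only if its reading falls below that bake's by more than the measurement uncertainty.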